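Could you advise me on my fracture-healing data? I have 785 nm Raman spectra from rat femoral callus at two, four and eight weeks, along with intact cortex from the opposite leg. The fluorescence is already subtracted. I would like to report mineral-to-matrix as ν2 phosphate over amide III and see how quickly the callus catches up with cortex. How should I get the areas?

Separate the matrix shoulder near 393 cm⁻¹ from ν2 before taking any ratio. Young callus is rich in matrix, so simple integration would credit it with extra mineral and shrink its gap from cortex. Starting your baseline within 380–410 cm⁻¹ would cut away true signal instead.

Crop to 375–500 cm⁻¹ and, if a slope remains, subtract a line through 370–378 and 495–505 cm⁻¹. On your mean spectrum, fit an organic Gaussian bounded to 388–397 cm⁻¹ together with phosphate Gaussians starting at 420, 430, 450 and 460 cm⁻¹. Allow no negative heights, and cap the phosphate widths so they cannot swallow the shoulder. Then fit each spectrum with positions and widths nearly fixed.

Your numerator is the sum of 1.0645 × height × full width at half maximum over the four phosphate curves alone.

Inspect the two-week fits especially, looking for leftover structure around the shoulder. The suggested bounds have only modest support, at 633 nm, so check them on your instrument with a piece of EDTA-demineralised callus.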